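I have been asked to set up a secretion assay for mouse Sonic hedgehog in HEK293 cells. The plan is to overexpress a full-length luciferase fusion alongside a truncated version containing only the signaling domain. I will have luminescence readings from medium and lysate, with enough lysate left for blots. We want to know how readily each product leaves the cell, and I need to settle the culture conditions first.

The full-length protein has to cleave itself, and cholesterol is a reactant in that step. In Drosophila S2 cells, cholesterol concentrate increases cleavage and secretion of overexpressed full-length Hedgehog-luciferase without raising secretion of truncated fusions. There I would simply supplement. My mammalian cells make their own cholesterol, so I should compare cultures with and without it before choosing a medium. If supply is limiting, I could mistake poor processing for poor release.

I will split each transfection between ordinary medium and medium with 1× concentrate, which is 4 µL of 250× stock per mL, kept present throughout expression. From blots of the full-length lysates I will calculate f = processed/(processed + precursor). Luminescent precursor inflates the denominator of R = medium activity/lysate activity, so I will use R/f for release relative to mature protein, provided both forms are equally bright.

If the supplement improves processing or harvest and the cells stay healthy, both constructs will get the same dose from then on. If it improves neither, I will keep our ordinary medium.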